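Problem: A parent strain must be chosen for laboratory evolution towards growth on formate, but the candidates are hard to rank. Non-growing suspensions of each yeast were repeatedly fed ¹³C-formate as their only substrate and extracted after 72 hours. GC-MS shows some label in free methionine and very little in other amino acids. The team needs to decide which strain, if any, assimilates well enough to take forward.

Action: Repeat with a harvest near 24 hours before rejecting any strain. Free pools can lose label despite refeeding, probably as starving cells recycle unlabelled biomass, while methionine may retain it. A 72-hour ranking can therefore hide good assimilators. At each feed, calculate formate consumed per hour per unit cell density, and harvest early if it collapses. Rank strains by their M+0 drop against unlabelled controls while consumption is still active. Support for the timing is limited, so include a later sample to measure each candidate's loss.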